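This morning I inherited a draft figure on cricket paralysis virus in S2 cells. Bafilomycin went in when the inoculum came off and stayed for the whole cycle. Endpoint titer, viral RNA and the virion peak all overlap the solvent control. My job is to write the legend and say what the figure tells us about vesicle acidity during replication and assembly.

Ordinarily one would write that acidity is unnecessary, but these three readouts all rest on one exposure history. An acidification inhibitor can spare yield when present from the outset and still slash it when introduced during rapid growth. That precedent is slim and involves a different drug, so I need my own test.

I will map a synchronized cycle, then start bafilomycin in separate flasks after adsorption, before the upswing, within it, at its finish and on the plateau. Closely spaced starts within the upswing matter most. With matched solvent changes and one harvest, I can compare log10(treated/control) for titer and RNA. Samples at dosing will show whether existing material is lost.

I will also measure vesicle pH on both schedules, repeat with ammonium chloride, and test entry using that washable drug. Any dip calls for capsid, cleavage, replication and translation checks before I name a step.

For now, the legend will read, "Final yield was unchanged under continuous bafilomycin." The requirement remains undecided.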